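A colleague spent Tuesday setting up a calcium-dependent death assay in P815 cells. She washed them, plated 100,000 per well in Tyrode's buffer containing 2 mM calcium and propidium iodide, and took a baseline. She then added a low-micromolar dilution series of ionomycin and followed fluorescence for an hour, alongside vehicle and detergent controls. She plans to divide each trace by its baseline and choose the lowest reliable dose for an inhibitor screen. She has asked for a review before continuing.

Her design is sound. The point worth checking in an assay like this is whether the killing agent stays in solution alongside the calcium it needs. Farnesyl pyrophosphate, which can be assayed with the same cells and dye, can precipitate in calcium-containing buffer. To economize on that lipid, one gives it in calcium-free saline, waits about 10 minutes and only then supplies 2 mM CaCl₂.

She used ionomycin. This ionophore binds calcium reversibly and carries it across membranes, and at low micromolar concentrations it is routinely used in calcium-containing solutions without being lost as an insoluble salt. Binding calcium is how it works. A calcium-free preincubation would add a timed step with no precipitation to prevent.

She should therefore continue in complete Tyrode's buffer and start each reaction by adding ionomycin. She can normalize each well to its baseline as planned, confirm that vehicle wells stay flat, and use the detergent wells to mark full permeabilization. The screening dose should be the lowest that separates reproducibly from vehicle.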